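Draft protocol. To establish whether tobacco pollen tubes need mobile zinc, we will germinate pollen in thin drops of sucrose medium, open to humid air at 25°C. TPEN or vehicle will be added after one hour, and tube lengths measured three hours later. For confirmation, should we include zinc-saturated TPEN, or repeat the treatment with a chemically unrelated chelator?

Comments. The draft treats one inhibitor as a probe for one target. Yet targets with similar chemistry are often hit together, and the readout gives only their net effect. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase its release, probably by inhibiting related enzymes that consume it.

TPEN's other targets include copper. Should copper promote elongation, zinc's role will be inflated; should it restrain elongation, that role could be hidden. Pollen needs its own test.

In air, TPEN takes even firmly held Cu(I), locking it up as Cu(II). Zinc saturation prevents this too and so cannot distinguish the metals. Choose the second chelator, making it permeant and Cu(I)-selective:

1. Titrate TPEN, PSP-2 and PSP-2 carrying equimolar Cu(I) for pollen viability.
2. Run all three beside vehicle.
3. Measure metals in washed tubes to confirm that PSP-2 lowers copper.
4. If PSP-2 mimics TPEN and copper loading cancels its effect, report that copper is implicated and zinc's role is unresolved.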